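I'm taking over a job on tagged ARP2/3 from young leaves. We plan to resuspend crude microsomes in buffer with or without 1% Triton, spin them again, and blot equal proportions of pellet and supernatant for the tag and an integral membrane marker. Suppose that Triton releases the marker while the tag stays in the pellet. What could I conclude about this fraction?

An association is being judged after exposure to detergent, which makes me pause. Extraction can undo fragile attachments and leave a component looking naturally absent. This very complex can wash out of aldehyde-fixed leaf cells, which is why staining calls for MBS crosslinking before and during fixation.

That error needs the complex to leave unnoticed. My material, however, is crude microsomes, where it is known to resist 1% Triton, and the supposed blot would show it staying. Release of the marker would show that the detergent had worked.

I could take the ordinary reading: the complex in this fraction remains sedimentable under conditions that solubilise the marker. That wouldn't identify what holds it. I'll run the extraction as planned, without a crosslinker.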